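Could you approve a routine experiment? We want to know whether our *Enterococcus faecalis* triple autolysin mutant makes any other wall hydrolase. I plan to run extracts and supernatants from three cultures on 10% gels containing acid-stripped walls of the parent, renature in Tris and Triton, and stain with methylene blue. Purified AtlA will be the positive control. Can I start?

Your test records an aftermath of the reaction, and a real reaction need not have that aftermath. A working control doesn't close the gap. In kidney chips, one toxic compound raises an injury marker in the outflow while another kills cells without raising it, possibly because the marker isn't shed.

For you, the aftermath is wall material leaving the gel. AtlA may manage that while a gentler enzyme fails, probably because the cross-linked network survives a few cuts. You would then wrongly report that nothing remains.

Change the gels first. In *E. faecalis*, a hydrolase that is invisible on its own strain's normal walls can give a band on autoclaved cells lacking the class A penicillin-binding proteins, which are less cross-linked. Get the Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative of your parent, since borrowing a different background may reduce sensitivity. Grow it to about OD600 0.3, then wash and autoclave it.

Also, don't strip everything. In suspension, removing wall polymers helps some digestions but leaves one enterococcal muramidase inactive. Cast stripped and unstripped cells separately at around 0.2% weight/volume, do the same with the parent, and renature all four gels for 72 hours at 37°C.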